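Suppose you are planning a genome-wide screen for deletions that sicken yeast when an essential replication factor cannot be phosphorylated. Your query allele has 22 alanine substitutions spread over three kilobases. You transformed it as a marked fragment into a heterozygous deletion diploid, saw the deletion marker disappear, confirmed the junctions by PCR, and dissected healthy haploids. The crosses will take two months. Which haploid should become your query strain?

Most people would take any spore with the right marker, but a marker reports only where the DNA landed. The diploid also held an intact copy of the gene, and recombination or repair using that copy can restore individual sites. You could spend two months screening a partial mutant and miss every interaction that depends on the restored sites. Choosing a healthy spore makes matters worse if the complete allele is harmful.

So choose by sequence. Take haploids from several independent transformants, amplify the entire gene from genomic DNA, and read all 22 positions, especially those near the fragment ends or far from the marker. Mixed peaks suggest an extra wild-type copy. Nobody can give you a dependable loss rate, so check your own isolates. Look for four viable spores and 2:2 marker segregation too. If marked spores die, sequence the parent's integrated allele, which may be complete.

If sites keep reverting, use a centromeric plasmid carrying the full allele and its native promoter. Recover deletion haploids with that plasmid, sequence again, and screen alongside wild type on the same vector.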